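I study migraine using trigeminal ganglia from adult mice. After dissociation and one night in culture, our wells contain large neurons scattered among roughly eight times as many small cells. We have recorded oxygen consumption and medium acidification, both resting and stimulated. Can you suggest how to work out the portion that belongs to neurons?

A quick estimate from cell numbers could assign far too much acidification to glia. Large neurons may dominate both signals, making purification unnecessary, although the limited evidence comes from rat dorsal root ganglia and needs rechecking here.

Seed uncoated wells and rinse some repeatedly soon afterward to dislodge neurons. Next day, assay both sets identically and stain to verify neuronal removal and good retention of other cells. Divide each background-corrected rinsed-well rate by its non-neuronal count, then multiply by the mixed wells' non-neuronal count. The remaining mixed-well signal is approximately neuronal.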